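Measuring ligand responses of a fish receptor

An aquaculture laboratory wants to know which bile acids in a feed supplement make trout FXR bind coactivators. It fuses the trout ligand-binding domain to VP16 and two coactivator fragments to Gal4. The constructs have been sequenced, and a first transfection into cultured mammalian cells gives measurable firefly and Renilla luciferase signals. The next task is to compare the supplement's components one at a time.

Before comparing ingredients, find out whether the cells need added RXR, the dimer partner of FXR. It is easily left out because Gal4 already anchors the complex to DNA. However, dimerization is coupled to ligand and coactivator binding, and the host's RXR may be insufficient for an overexpressed receptor. An active ingredient, even a potent one, could then appear inert.

In a 96-well plate, give each well 50 ng UAS–firefly reporter, 5 ng of each fusion plasmid and 1 ng Renilla plasmid, unless the Gal4 vector encodes Renilla. Prepare parallel mixes with no RXRα plasmid and with several doses around 5 ng, balancing DNA with empty vector. The RXR must carry neither Gal4 nor VP16.

After 24 hours, apply vehicle or known strong and weak agonists, and read a day later. Divide each firefly/Renilla ratio by the vehicle ratio for that mix. Survey the ingredients at the lowest RXR dose giving clear, repeatable induction.

Support for this precaution is narrow, and the scarcity explanation is unproven. The trout receptor may behave differently, so pilot both coactivators.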